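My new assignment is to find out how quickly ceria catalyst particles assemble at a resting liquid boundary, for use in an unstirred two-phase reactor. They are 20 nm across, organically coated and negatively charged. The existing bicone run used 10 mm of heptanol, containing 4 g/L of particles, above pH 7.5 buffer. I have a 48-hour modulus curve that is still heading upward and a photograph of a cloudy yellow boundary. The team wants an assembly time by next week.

A bicone feels particles lying on an interface as well as particles attached to it, and it cannot separate their contributions. My ceria is dense and starts on top. The interface is probably negative and may repel it, while water dissolving into the heptanol could make it aggregate and sink regardless.

Two shortcuts tempt me. A Stokes calculation for 20 nm particles would miss the much faster aggregates. Saturating the heptanol first would stop water transfer, but it would also deliver the suspected destabilizer at time zero. Continued growth would prove nothing about attachment.

My first task is therefore to vary water deliberately. I will leave dispersions in dry, partly wet and saturated heptanol for 48 hours, alongside a dry dispersion over buffer, checking haze and supernatant concentration as they age. I need 10 mm of oil and vessels of the cell's material, since convenient plastic tubes could hide the effect.

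Second, I will translate any loss into monolayers using N ≈ ΔcH/(0.6ρd), with Δc the lost mass concentration, H the oil depth, ρ the particle density and d the diameter. Taking 7,200 kg/m³ for ceria, a hypothetical loss of 0.4 g/L gives nearly 50 layers. Even modest depletion matters.

Third, if water encourages settling, I will rerun with dried heptanol and stop interpreting once deposition becomes appreciable. Later amplitude sweeps would not characterize a film.

Fourth, I will measure pendant drop tension against particle-free heptanol at several pH values, ideally with positive ceria for comparison. A fall supports adsorption once I exclude impurities such as loose coating. A flat result still permits sparse attachment.

Finally, I will weigh everything together. Flat tension alongside this cloudiness and unending rise would mean reporting probable sedimentation, no evidence of spontaneous adsorption, and no assembly time. This reasoning comes indirectly from silica in octanol, so my own samples must establish whether and when it applies.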